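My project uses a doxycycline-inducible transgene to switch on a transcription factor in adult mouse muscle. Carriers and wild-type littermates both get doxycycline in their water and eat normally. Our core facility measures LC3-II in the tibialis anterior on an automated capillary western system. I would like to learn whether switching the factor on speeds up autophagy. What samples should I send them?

Start by sending muscle from fed, doxycycline-treated wild types given vehicle or colchicine, 0.4 mg/kg intraperitoneally, 48 and 24 hours before collection. Untreated samples cannot show turnover, whereas blocking clearance usually makes LC3-II accumulate. Some laboratories see no buildup, so confirm yours.

If it appears, treat both genotypes without fasting and compare their drug-minus-vehicle increases. If it does not, or fasting-induced flux interests you, include approved, closely watched arms with a minimal fast during dosing. Leave the dose alone, since 0.6 mg/kg can prove fatal.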